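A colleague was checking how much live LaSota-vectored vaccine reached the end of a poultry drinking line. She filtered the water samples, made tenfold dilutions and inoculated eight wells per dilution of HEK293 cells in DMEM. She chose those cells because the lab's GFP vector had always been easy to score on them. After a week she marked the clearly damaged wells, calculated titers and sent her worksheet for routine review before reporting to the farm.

The worksheet may be arithmetically correct and still understate the live vaccine in the water. Its weak point is the assumption that the vaccine damages HEK293 as visibly as the reporter does. Some constructs cause only isolated rounding there, so infected wells pass as healthy. Each such well removes 0.125 log10, roughly 25%, and the drinking line could take the blame. Chicken DF-1 cells would be a poor substitute because they may show no change.

The review recommends repeating the assay as follows.

1. Change to adherent Vero in glutamine-supplemented, serum-free VP-SFM, which is the most important correction. Plate 15,000 cells in 100 µL per well.
2. A day later, exchange the medium for 100 µL of each dilution with 1 µg/mL TPCK-trypsin. Include mocks with matching trypsin and vaccine-free water, and use the vaccine as the positive control.
3. Hold the plates at 37°C and inspect them on days 4 and 7. A positive well has aggregates of rounded cells or a disrupted sheet, unlike the mocks.
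4. Apply log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Take x as the log10 reciprocal of the last dilution with all wells positive, and S as the sum of positive fractions starting with that dilution. The log10 step d is 1, and the inoculum V is 0.1 mL.
5. Verify the calls afterward with 100 µL of Alamar blue, diluted 1:10 in PBS. After four hours, subtract the 600 nm absorbance from the 570 nm value. Infected wells remain blue and should fall under a cutoff placed below all mocks.

This advice rests on little evidence, and medium may explain part of Vero's advantage. She should test one stock on triplicate plates in each candidate cell and medium, allowing for a coefficient of variation near 35%. The best combination gives prompt, plain damage and the highest titer while mocks stay healthy. None of these readings establishes antigen expression.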